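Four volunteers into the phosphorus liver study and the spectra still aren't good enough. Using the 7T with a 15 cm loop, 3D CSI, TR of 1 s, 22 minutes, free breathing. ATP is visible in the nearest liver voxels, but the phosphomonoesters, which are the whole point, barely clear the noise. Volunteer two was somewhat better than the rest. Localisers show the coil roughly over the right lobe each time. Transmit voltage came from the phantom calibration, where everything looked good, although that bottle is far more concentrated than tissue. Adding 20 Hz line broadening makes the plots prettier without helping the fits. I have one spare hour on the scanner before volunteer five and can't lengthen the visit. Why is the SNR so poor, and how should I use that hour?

My best bet is that the flip angle in the liver is too low. A body usually loads the coil much more than a bottle does, and a loop's field falls steeply with depth, so the phantom voltage is unlikely to transfer. Distance is the next suspect, and volunteer two may simply have had a thinner body wall. Poor shimming and breathing come third, spreading already weak peaks.

Beforehand, measure the coil-to-liver distance and linewidths in all four datasets. Then spend the hour on a person, with a small phosphorus reference fixed at the coil centre.

1. Take 10 minutes for positioning. Centre the loop where the liver is closest to the ribs, ideally with the volunteer lying on their right side on the coil, which also limits motion. Check tuning and matching under load.
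2. Use 10 minutes to shim over the nearby liver, with a field map at end expiration.
3. Spend 15 minutes calibrating power. Find the reference's 180 degree null with fully relaxed scans, then scale to liver depth using the coil's field profile. Don't maximise unlocalised phosphocreatine, which comes from muscle. Aim for about 40 to 45 degrees in the liver at your TR, within SAR limits.
4. Allow 5 minutes to check frequency and timing. The phosphomonoesters lie about 800 Hz from phosphocreatine, where a 1 ms hard pulse excites poorly. Centre near them, keep the pulse short and minimise the acquisition delay.
5. Use the last 20 minutes for two short, coarse CSI scans, at the old and new voltages. A clear gain confirms the calibration problem, whereas persistently broad peaks point to shim or motion.

For volunteer five, use acquisition-weighted sampling if you aren't already. If SNR remains low, use larger voxels or combine liver voxels after phase and frequency alignment, watching phosphocreatine for muscle contamination. Fit unbroadened data with constrained shifts and linewidths, and report total phosphomonoesters if necessary. That may also rescue your first four datasets.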